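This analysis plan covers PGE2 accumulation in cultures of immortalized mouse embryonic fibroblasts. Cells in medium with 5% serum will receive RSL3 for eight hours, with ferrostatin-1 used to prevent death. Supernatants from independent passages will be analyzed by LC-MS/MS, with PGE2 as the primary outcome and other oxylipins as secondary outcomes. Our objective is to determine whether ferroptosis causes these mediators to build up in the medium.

The customary analysis accepts dependence when co-treatment restores untreated levels. However, ferrostatin-1 can suppress prostaglandin release in healthy fibroblasts, so that result can occur with the fold response to RSL3 undiminished. We will therefore assess rescue against inhibitor alone.

**Design.** Each passage will supply vehicle (V), RSL3 (I), ferrostatin-1 (F) and combined treatment (IF), incubated beside cell-free medium (M). Serum and duration will be identical. Cell numbers and death will be recorded.

**Baseline.** We will verify that F lies above the quantification limit and estimate F/V. If suppression is negligible, the conventional interpretation will apply. If F cannot be quantified, we will not calculate IF/F.

**Primary test.** Log concentrations will enter a two-way ANOVA, blocked by passage. The RSL3-by-ferrostatin-1 interaction estimates log(IF/F) − log(I/V). We will conclude that the increase is blocked beyond the basal effect only if IF/F is near one and clearly below I/V. Similar ratios will be reported as unresolved. Absolute concentrations and 95% confidence intervals will accompany both ratios.

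**Net release.** An analyte will count as released only when I exceeds both V and M. Values above V alone may arise because dying cells cease consuming oxylipins supplied by the medium.

**Corroboration.** We will repeat the experiment with erastin, and with FSP1-overexpressing cells referenced to their own uninduced baseline. PGE2 will be measured each time, because Ptgs2 mRNA does not demonstrate release. Both rescues stop peroxidation and death together, so we will not infer that death itself is required.

**Extensions.** Any claim of specificity will require apoptosis and necroptosis triggered without TNF, since TNF-based triggers can confound PGE2 comparisons. Any transfer to macrophages will include F medium, which can enhance stimulated IL-6 secretion.

**Missing controls.** If F is lost, we will describe the remaining groups and state that reduced basal production has not been ruled out.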